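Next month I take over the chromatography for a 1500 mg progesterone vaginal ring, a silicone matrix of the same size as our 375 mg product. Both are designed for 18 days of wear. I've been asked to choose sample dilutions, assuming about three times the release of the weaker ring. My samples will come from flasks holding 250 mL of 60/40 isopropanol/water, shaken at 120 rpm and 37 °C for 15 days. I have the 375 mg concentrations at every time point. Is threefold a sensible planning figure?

These concentrations arise as progesterone diffuses out of silicone into a liquid that dissolves it readily. Replacing the liquid keeps it able to accept more, and a more heavily loaded ring gives up more drug. In this medium, going from 375 to 1500 mg roughly triples release.

When would that factor mislead me? It would if I applied it to a wearer. Over about 18 days in the vagina, these two strengths release almost equal amounts, so a threefold delivery forecast would be far too high. But every vial I inject will come from a solvent flask. I am using solvent behaviour to plan a solvent measurement, and that test has no plateau across these loadings. Threefold is the right planning figure.

So the job is routine.

1. I'll keep the sampling times aligned with the weaker ring's, covering 1, 2, 4, 6, 7 and 8 hours for the early burst, then at least daily, with medium replacement.
2. I'll multiply each existing concentration by three for a rough expected value.
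3. I'll divide that value by the concentration at the middle of my standard curve and round to a convenient dilution. A sample now diluted tenfold would be diluted about thirtyfold. Aiming for the middle leaves room for the factor to vary between time points.
4. I'll use the same diluent for samples and standards, and rerun anything outside the calibrated range as I always do.
5. I'll multiply each reading by its dilution factor. With complete medium changes, concentration in mg/mL times 250 mL gives the milligrams released in that interval, and adding the intervals gives cumulative release.

Nothing in this calculation depends on what happens during wear. I'll write the dilution sheet with the factor of three and book the instrument.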